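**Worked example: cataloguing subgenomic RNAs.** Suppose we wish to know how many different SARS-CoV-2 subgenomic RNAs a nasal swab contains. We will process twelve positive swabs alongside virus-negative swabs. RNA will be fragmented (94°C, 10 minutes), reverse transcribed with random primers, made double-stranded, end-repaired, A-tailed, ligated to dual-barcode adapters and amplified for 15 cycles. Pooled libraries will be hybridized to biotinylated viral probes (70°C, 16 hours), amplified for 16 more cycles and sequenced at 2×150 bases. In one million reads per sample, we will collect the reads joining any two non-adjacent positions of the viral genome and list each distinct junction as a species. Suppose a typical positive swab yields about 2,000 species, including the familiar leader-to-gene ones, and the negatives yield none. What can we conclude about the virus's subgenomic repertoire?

A junction read shows that two sequences were joined in a library molecule. Counting it as a subgenomic RNA assumes that the join already existed in the swab.

Several steps can create such joins. Reverse transcriptase can switch templates, fragments can ligate to each other, and incomplete products can prime on other molecules during 31 PCR cycles, particularly after capture has concentrated viral sequences. Dual barcodes do not expose chimeras formed within a sample. The negative swabs cannot reveal them either, since they contain no viral RNA to rearrange.

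The rate required is small. If most of the million reads are viral, false joins in roughly 0.2% would supply 2,000 junctions, which is entirely plausible for this preparation. With a 30,000-base genome, nearly every accidental join has new coordinates and becomes another species, whereas thousands of genuine leader-to-N reads collapse into one entry. Artefacts can therefore be a tiny share of the reads yet dominate the list, which will keep growing with sequencing depth.

Even a real junction need not represent a subgenomic messenger RNA. Defective genomes and deletion variants also join distant positions, and short reads usually cannot show which kind of molecule carried the join.

The result therefore does not establish a repertoire of 2,000 RNAs. It supports the roughly nine canonical species, insofar as their junctions recur at the expected transcription-regulatory sequences. The remainder probably includes many preparation artefacts and some real noncanonical RNAs, in proportions these data cannot establish. The missing control is junction-free viral RNA, such as synthetic genome fragments, mixed into negative-swab RNA at matched load and processed identically. Candidates should exceed that background, appear in independent molecules and separately prepared libraries, and ideally be confirmed by direct RNA sequencing, since template switching can itself recur at favoured sites.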